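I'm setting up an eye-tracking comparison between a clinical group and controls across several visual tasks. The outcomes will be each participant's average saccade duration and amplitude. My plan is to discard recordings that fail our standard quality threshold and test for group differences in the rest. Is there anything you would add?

Add a comparison of sample loss between groups, task by task. For children with and without ADHD doing virtual reality search with a 90 Hz tracker, significant saccade differences can become inconclusive after adjustment for unequal loss. This occurs even when everyone clears the threshold and most lose no more than about 1%. Check for the same sensitivity in your population and equipment.

1. Work out each participant's percentage of invalid samples in each task.
2. Where groups have similar amounts and patterns of loss, proceed as planned.
3. Where loss differs, run the group model with and without that percentage as a continuous predictor, even if the condition itself is responsible.
4. Present both group estimates and confidence intervals, whatever the loss term's p-value. Adjustment is a sensitivity check that has yet to be shown to improve accuracy.

If little changes, say the finding withstands adjustment for overall loss. A much smaller or inconclusive effect may still be real. In that case, or if the groups' losses don't overlap, report that you cannot disentangle the difference from tracking quality.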